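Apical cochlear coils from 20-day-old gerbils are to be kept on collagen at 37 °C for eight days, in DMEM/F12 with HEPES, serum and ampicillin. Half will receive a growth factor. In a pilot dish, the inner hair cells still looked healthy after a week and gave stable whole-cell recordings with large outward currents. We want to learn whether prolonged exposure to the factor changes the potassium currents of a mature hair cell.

Begin with the hair bundle, which normally faces endolymph containing only tens of micromolar calcium. Some transducer channels stay open at rest, and their depolarising current maintains maturity. Medium supplies about 1.1 mM calcium, closing most of them.

It follows that even untreated cells regress while remaining recordable. Fast BK current disappears by about day 5, and the immature inward rectifier I_K1 reaches roughly 100 pA by day 8. These timings rest on few cells, so verify them in your own dishes.

To counter the cause, buffer free calcium to about 40 µM with roughly 2.2 mM HEDTA, checking it in your medium. This preserves more BK current.

Total outward current hides the loss because the slow delayed rectifier persists. Separate them by speed, stepping from −84 mV to about −25 mV:

BK = I(0.7–1 ms), and delayed rectifier = I(160 ms) − BK.

Look for I_K1 activating during hyperpolarisation from −64 mV. Finally, acute tissue reveals what culture changed, while untreated coils cultured equally long reveal what the factor changed, so include both.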